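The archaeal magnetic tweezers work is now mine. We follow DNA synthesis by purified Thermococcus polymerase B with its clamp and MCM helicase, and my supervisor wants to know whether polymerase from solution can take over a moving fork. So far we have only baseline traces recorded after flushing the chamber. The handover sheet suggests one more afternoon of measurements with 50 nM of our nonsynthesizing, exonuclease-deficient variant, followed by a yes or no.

I should run the variant and the working enzyme side by side, both at 50 nM, against a fresh flushed baseline. The variant alone cannot give a clean answer, because it could have two opposing effects. It might eject the resident polymerase, or it might bind the helicase and help the fork survive. An unchanged average could conceal both.

I'll settle my interpretation now. If both additions lengthen pause-free stretches alike, I'll favor stabilization that needs no synthesis. If the variant falls behind the working enzyme, I'll suspect exchange. If it also falls below baseline, I have evidence of displacement, because taking an empty site only affects runs that were already over.

I'll tally total distance separately and look for synthesis resuming when only the variant is free, which would mean the original enzyme sat through the pause.

I have no direct evidence that extra polymerase stabilizes this MCM, so I'll compare its unwinding alone with and without variant. I'll also measure noise on idle tethers, and avoid quoting a fold gain if baseline runs are barely resolved.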